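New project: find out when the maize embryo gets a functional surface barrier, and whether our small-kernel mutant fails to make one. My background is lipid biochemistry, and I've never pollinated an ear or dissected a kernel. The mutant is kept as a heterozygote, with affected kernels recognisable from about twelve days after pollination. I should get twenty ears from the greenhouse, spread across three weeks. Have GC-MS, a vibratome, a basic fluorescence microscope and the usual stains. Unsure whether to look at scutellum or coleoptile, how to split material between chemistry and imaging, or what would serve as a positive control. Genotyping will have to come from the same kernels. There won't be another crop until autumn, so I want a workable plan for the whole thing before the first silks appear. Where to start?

Start with a toluidine blue time course on normal embryos, since it tests barrier function and tells you where chemistry is worthwhile. Practise now on fresh sweetcorn, and get someone to show you pollination.

Bag ears before silks emerge, then self each plant and date it. Heterozygotes should give a quarter affected kernels if the mutation is recessive, with normal siblings as controls. Allow three segregating ears each at 9, 12, 16, 20 and 28 days, leaving five for failures and seed. Genotype parents first, as some may be wild type.

Per ear and class, stain ten intact embryos, section five and freeze the rest. Try 0.05% dye for five minutes, adjusting on your first ear. Score both organs, but favour the coleoptile once exposed, because the scutellum's endosperm face is absorptive. Use chloroform-dipped or nicked embryos as leaky controls and seedling coleoptiles as the intact barrier. Stain 80 µm agarose-embedded sections with Auramine O or Fluorol Yellow.

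Reserve GC-MS for two later stages, piloting 10 to 20 embryos per pool. Delipidate exhaustively, or scutellar oil will swamp the cutin monomers.

Genotype from each kernel's endosperm, with maternal pericarp removed, which is essential before day twelve. Photograph every embryo with a scale and compare by stage as well as age, because a delayed mutant can look barrier-defective.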